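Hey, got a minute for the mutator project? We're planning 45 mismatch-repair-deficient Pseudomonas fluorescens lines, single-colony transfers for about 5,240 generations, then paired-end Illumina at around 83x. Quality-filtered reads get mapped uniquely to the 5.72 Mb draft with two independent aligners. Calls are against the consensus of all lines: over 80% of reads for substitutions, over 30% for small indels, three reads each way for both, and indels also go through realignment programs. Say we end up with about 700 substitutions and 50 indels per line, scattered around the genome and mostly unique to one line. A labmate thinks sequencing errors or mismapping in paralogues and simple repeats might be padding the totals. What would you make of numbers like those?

I'd take those numbers as real. Dividing 700 substitutions by 5.72 Mb and 5,240 generations gives about 2.3 × 10⁻⁸ per site per generation, and the indels come to about 1.7 × 10⁻⁹. That's roughly a hundred times a typical repair-proficient substitution rate, which is what you'd expect after losing mismatch repair.

For your labmate's worry to matter, you'd need dozens to hundreds of false calls in each line, at different places in different lines. Random sequencing errors can't do that. They affect well under 1% of filtered bases, and at 83x a substitution call needs about 67 reads agreeing on the same wrong base, with support on both strands.

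Mismapping and errors tied to particular sequences can affect many reads at once, but they recur at the same sites, since all the lines have nearly the same genome and go through the same pipeline. Anything present in all of them disappears into the consensus, and borderline sites would show up repeatedly across lines. Scattered calls that are mostly unique to one line don't fit that pattern. Unique mapping and two aligners cut the risk further, and a collapsed paralogue usually gives a mixture of reads that falls short of 80%.

The indel threshold is looser, but slippage during library preparation and sequencing rarely reaches 30% of reads in the short repeats that dominate a bacterial genome, and realignment deals with misplaced gaps. Expect many of your indels to sit in homopolymer runs, occasionally the same run in more than one line, because that's exactly where mismatch repair normally corrects slippage.

I'd go ahead with the pipeline as planned and report both rates per callable site, with errors across lines. With about 31,500 substitutions and 2,250 indels, you'll have plenty for the spectrum too.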